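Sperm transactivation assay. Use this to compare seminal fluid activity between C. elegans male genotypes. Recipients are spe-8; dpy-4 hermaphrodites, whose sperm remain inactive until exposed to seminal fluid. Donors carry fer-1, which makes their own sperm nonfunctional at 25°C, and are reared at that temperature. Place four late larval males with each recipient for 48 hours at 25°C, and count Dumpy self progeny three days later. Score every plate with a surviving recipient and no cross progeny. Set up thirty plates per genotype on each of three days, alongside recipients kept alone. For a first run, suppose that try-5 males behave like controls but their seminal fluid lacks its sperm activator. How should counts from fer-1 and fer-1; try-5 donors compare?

Dumpy progeny arise when seminal fluid activates the recipient's own spe-8 spermatids. The fer-1 donors supply fluid but no functional sperm at 25°C, so the count reports delivery of the activator.

Because mating is not confirmed, a plate without progeny could mean either inactive fluid or no insemination. To explain a near-total loss, however, try-5 males would have to almost never mate, despite four males having 48 hours with each recipient. They are stipulated to behave like controls, so unmated recipients should be similarly frequent in both groups. These add zeros and reduce the control mean, but will not create a genotype difference across ninety plates each. Keeping the zeros is correct, since discarding them would remove the very phenotype being measured.

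Background fertility could also blur the comparison if spe-8 sperm activated spontaneously or fer-1 sperm occasionally worked. Both should be rare under these conditions. Recipients kept alone measure the first, while non-Dumpy cross progeny reveal the second and exclude that plate.

The fer-1 donors should therefore yield Dumpy self progeny on a substantial share of plates, with variable, generally modest broods and some zeros. The fer-1; try-5 donors should yield none or very few, close to recipients kept alone. Both the fraction of positive plates and the progeny per recipient should show this difference, which can be read as loss of seminal fluid activator function.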